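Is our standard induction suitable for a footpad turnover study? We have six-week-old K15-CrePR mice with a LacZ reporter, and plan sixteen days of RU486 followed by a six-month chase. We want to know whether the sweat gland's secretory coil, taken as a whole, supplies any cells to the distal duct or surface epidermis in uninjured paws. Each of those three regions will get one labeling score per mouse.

Most people would dose the adults they already have, and here that is the right choice. Give the sixteen-day course, collect baseline paws shortly afterward, and collect the rest at six months. Include separately housed, age-matched vehicle controls, and score the three regions as planned.

Induction age becomes a concern when someone wants to attribute descendants specifically to luminal cells. Adult K15-CrePR induction marks both luminal and myoepithelial cells, so that question calls for dosing on postnatal days 5 through 9 and letting the pups grow up. Your unit is the whole coil, which makes both layers part of the intended starting population.

Expect coil labeling to last through the chase. Label appearing in the distal duct or epidermis beyond baseline and vehicle levels would suggest a contribution, although it would not identify the layer responsible. If label stays in the coil, the marked cells made no detectable contribution.

Labeling patterns are not consistent across all labs, so use your baseline sections to confirm that both coil layers are marked and the other regions start unlabeled.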